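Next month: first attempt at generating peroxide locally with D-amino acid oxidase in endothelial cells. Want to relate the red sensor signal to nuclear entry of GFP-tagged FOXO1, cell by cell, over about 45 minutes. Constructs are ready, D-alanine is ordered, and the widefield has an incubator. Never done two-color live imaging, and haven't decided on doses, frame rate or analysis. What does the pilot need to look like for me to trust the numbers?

Build the pilot around showing that the red signal reports peroxide under your two-color settings. Sensors like HyPerRed are pH sensitive, and GFP excitation can transiently brighten related red sensors without any analyte. Blue light also bleaches HyPerRed, which can hide a real rise, though brief, dim exposures make that less likely.

Start with 0, 1, 3 and 10 mM D-alanine at 37°C in phenol red-free, pyruvate-free medium. Record a 10-minute baseline, then 45 minutes at one frame per minute, taking red before green with dim 50 to 200 ms exposures. Keep serum constant, since withdrawal alone sends FOXO1 into the nucleus.

Include these controls:

- Image untreated cells with and without GFP excitation. If red changes, reduce the blue exposure or lengthen the interval.
- Use single-color cells to measure bleed-through.
- Test L-alanine, plus D-alanine without oxidase, to establish specificity.
- Run a cysteine-mutant sensor (C199S for HyPerRed), if available, to reveal pH and light artifacts. If it fades under identical settings, divide each sensor cell's F/F0 by the mutant's mean F/F0 at the same time point.
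- Finish with 100 to 200 µM peroxide for maximum sensor response, and confirm translocation separately with a PI3K inhibitor.

Follow about 30 modest expressers per condition, starting with cytoplasmic FOXO1. A far-red nuclear stain simplifies tracking. After background subtraction, plot each cell's early red F/F0 against its later change in nuclear to cytoplasmic GFP ratio. Compare within doses, since pooling can create a correlation by itself.

Once the negative controls are flat, repeat a nonsaturating dose on three separate days.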